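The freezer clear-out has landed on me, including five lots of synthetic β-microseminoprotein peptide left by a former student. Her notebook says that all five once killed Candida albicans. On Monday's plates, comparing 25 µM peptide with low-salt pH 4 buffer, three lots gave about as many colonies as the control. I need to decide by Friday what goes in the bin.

Nothing goes yet. Storage can silence these peptides, probably through bound trace calcium that acidic, calcium-free buffer does not remove, and EDTA can revive them. I will repeat the assay with each lot premixed with equimolar EDTA, beside 25 µM EDTA alone and active peptide with EDTA. Killing is 100 × (1 − premix colonies / EDTA-only colonies). Lots that recover stay, marked "needs EDTA." I will bin only those that fail repeatedly, even with doubled EDTA and its own control, while the active peptide kills and EDTA alone does not.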